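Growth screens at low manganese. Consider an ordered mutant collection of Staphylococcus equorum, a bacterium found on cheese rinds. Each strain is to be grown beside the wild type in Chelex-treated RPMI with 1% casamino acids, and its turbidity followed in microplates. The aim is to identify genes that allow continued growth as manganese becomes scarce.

Preculture and screen without manganese, iron or zinc, restoring only 1 mM MgCl₂ and 100 µM CaCl₂. Replacing everything except manganese risks false negatives, since even 1 µM iron can rescue a sensitive mutant. In parallel wells, supply each omitted metal singly at 1 µM, and all three together. Retain mutants that trail wild type and recover with manganese, whether or not iron also helps. Establish specificity separately by testing whether importer loss worsens the defect, against the parent lacking manganese importers. Evidence for masking is narrow, so check your iron wells.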